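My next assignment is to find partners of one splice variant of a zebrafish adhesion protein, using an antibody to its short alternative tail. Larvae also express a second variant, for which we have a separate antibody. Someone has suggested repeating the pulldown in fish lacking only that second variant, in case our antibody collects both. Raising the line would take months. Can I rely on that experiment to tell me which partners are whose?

Without some check, I could give my variant its sibling's partners and still have a spotless IgG lane. The LAMP2B antibody ab18529 does recover LAMP2A from human lysate. Whether my fish antibody does anything comparable is something I must measure.

That measurement comes before any breeding. I will split larval lysate evenly among both tail antibodies and matched IgG, then probe the input and eluates for my candidates and specifically for variant two. Finding it above IgG in my target pulldown means the capture is mixed.

The mutant would then be a reasonable first attempt, though success is not assured. Removing one variant could alter the abundance of the other, or of a candidate, so both must be confirmed in the input. A candidate that still precipitates above background does not need variant two. One that disappears is harder to interpret, and retention alone would not prove direct binding.

I will do the blot now. If capture is mixed, I will request the line and hold shared partners unassigned in the meantime.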